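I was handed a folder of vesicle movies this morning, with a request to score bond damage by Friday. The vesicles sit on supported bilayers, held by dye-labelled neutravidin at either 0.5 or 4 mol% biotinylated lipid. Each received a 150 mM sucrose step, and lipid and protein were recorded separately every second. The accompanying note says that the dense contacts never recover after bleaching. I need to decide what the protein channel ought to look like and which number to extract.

My first thought was that the dense bonds must break in place, leaving even fluorescence. But bleaching only tells me about thermal motion. This shock should open blisters, and stretching will drive bonds toward close contact much harder than diffusion could. I should expect dark holes at both densities, and I cannot score hole area as damage.

At 4 mol%, crowding slows solute and water in the gap, so I will look for fine holes near the edge. At 0.5 mol%, they should be larger and reach further inward.

Missing bright rims won't prove loss, and neither will unchanged brightness. With bonds conserved, brightness follows initial area divided by remaining adhered area, and the patch expands by roughly the blister area.

The number I need is therefore the total. I'll match holes to lipid domes, subtract background, sum protein intensity over the adhered area and correct for fading. A flat total supports displacement, and a decline suggests breakage. Conservation isn't widely established, so I'll check every movie. I'll keep later minutes separate, when bonds really may break.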